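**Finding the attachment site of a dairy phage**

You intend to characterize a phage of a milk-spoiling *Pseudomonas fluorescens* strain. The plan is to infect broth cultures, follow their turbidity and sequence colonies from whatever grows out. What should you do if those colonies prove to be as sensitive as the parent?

Most people would add more phage and repeat the selection in LB. That may not help if the medium limits killing, because sensitive cells will still swamp rare mutants.

**Possible cause.** On *P. aeruginosa* PAO1, two related LUZ24-like phages kill poorly in LB but clear cultures in acetate minimal medium, selecting mutants that lack the Psl receptor. Not every lab sees the same result, and for your species this is only a possibility to test.

**Check.** Compare LB with MOPS minimal medium containing 20 mM acetate, calcium chloride and ferrous chloride. Start triplicates at 10⁵ CFU/mL, with and without one phage per cell. Measure OD600 hourly for 24 hours at your strain's growth temperature. A clear well counts only if its phage-free control grows.

**Action.** Where cultures clear, challenge about 10⁵ cells with 10⁸ PFU per 200 µL for 36–48 hours. Streak survivors three times, retest them, sequence them with the parent, and confirm candidates by adsorption and complementation. If neither medium clears, try other conditions. If only minimal medium does, move the selection there.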